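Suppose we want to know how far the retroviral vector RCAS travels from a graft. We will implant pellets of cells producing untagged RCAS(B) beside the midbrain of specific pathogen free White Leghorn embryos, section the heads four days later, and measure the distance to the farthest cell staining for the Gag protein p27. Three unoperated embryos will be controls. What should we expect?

The measurement assumes that the host cannot produce the signal unaided. Established stocks, however, carry activities unrelated to the reasons for choosing them, and a detector cannot tell who made its target. A protein grown in E. coli, for example, can emerge already phosphorylated, probably by bacterial enzymes, and so appear to be the substrate of a kinase added later.

Here the host's contribution comes from proviruses that nearly all chickens inherit, some of which make Gag without releasing virus. Expect real staining around the graft and, in some embryos, unrelated patches elsewhere. Since we record the farthest cell, a single such patch could greatly exaggerate the spread.

Endogenous Gag is common even in certified flocks, and its small patches look like infected clones. It also differs between flockmates, so three blank controls would not authenticate a distant patch. Adding p19 staining is no help, as the two proteins appear together.

Measure to the farthest envelope-positive cell instead. The inherited loci belong to subgroup E, so use a subgroup B antiserum or an in situ probe for the B-specific regions of gp85. Validate either on infected tissue and on unoperated Gag-positive tissue, which should remain unstained.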